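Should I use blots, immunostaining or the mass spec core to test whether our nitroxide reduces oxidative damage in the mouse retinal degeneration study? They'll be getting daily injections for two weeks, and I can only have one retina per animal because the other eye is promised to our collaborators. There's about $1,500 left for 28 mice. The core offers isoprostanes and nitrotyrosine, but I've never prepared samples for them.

I'd use immunostaining, because one eye gives you both oxidative damage by layer and photoreceptor survival. Fix in 4% paraformaldehyde for 1 to 2 hours, cut 12 µm cryosections through the optic nerve, and stain for 4-HNE or acrolein. Score blind at fixed settings, with no-primary controls.

- Mass spec isoprostanes are more specific, but $54 per mouse is tight. Choose them if the quote fits and a pilot works on single spare retinas, snap frozen and stored at −80°C.
- Blots are a cheap fallback if you can't section, but they dilute localized damage.

Harvest all groups at a fixed interval, about 1 to 2 hours after the last injection, since nitroxides clear quickly and the effect may fade overnight. If you include nitrotyrosine, start nearer 30 minutes, as it can fall that quickly and rebound by the next day. The best interval in retina is uncertain, so pilot it if you have spare mice. Agree on that timing with your collaborators first.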